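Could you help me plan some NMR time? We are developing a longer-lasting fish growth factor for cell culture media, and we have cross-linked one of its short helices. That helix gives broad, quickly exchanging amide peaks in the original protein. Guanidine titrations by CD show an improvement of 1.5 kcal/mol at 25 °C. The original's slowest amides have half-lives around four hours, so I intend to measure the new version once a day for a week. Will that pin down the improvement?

The CD signal at 222 nm comes from all your helices, while the slowest amides reflect only the last structure to open. Your cross-link sits in a helix that already seems to fray by itself. Securing it can move the titration substantially with little effect on the core, and the curve may still look two-state. Your predicted slowing of roughly twelvefold is therefore a likely ceiling. If the half-life stays near four hours, almost all the signal will be gone by your first daily spectrum.

Here is what I would do.

First, match pH, temperature, and buffer to the titrations, and check for self-association at NMR concentration. An organic co-solvent can weaken dimers, but it may also hide local differences in protection.

Second, and most importantly, give both proteins the same schedule. Take closely spaced two-dimensional spectra from one to twelve hours, aiming for rate errors around 5% so that you can detect slowing of a few tens of percent. Keep points at one, two, and four days in case the effect is large.

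Third, start each run with quick one-dimensional spectra immediately after adding D2O. The fast amides around the cross-link are your best chance of seeing a bigger change, although some may not respond.

Fourth, fit each decay and divide the intrinsic rate by the observed rate to get a protection factor, PF. Under EX2 conditions, meaning that reclosing is much faster than chemical exchange, ΔΔG = RT ln(PF_new/PF_original). Quote global stability from the most protected core amides, and tabulate the rest separately.

Finally, if that value falls well below 1.5 kcal/mol, examine the linked helix for narrower peaks, more helical shifts, and resistance to proteolysis. There is little direct evidence behind my explanation, so those checks matter. Measure shelf life too, since a small global gain can accompany useful protection.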